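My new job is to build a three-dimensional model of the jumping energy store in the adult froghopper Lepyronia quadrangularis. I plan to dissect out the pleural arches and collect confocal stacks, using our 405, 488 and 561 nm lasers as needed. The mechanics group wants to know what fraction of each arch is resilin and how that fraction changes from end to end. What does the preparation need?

I need a marker besides blue light. The chitinous cuticle of these arches fluoresces blue at 405 nm, so outlining everything blue would count cuticle as resilin and inflate my fraction. Acridine Orange outlines resilin in this species, although the reason for its preference is unsettled.

I'll remove muscle with 0.5 mg/ml hyaluronidase/trypsin for five hours at 37°C, avoiding proteinase K and collagenase because they digest this resilin. Next I'll photograph each arch under wide-field ultraviolet with a DAPI filter set, which does reveal resilin in two dimensions.

Then comes the essential step, an overnight soak in 0.01 mg/ml Acridine Orange in PBS with 1% Triton X-100, without Calcofluor White. After ethanol dehydration and mounting in methyl salicylate, I'll excite the dye at 488 nm, collecting 520–580 nm, and the cuticle at 405 nm, collecting 410–465 nm.

An unstained arch, mounted and scanned identically, will show my background. Once the stained region clearly exceeds it and matches the photograph, I'll count that region as resilin and the blue outside it as cuticle.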